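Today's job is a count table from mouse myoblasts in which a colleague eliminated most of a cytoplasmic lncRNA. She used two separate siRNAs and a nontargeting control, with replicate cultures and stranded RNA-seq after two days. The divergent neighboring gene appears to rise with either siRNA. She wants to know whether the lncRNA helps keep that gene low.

A neighbor that rises after loss of a lncRNA would make me pause if DNA had been cut out. Deletions can take away termination signals while leaving promoters, so new transcripts run into adjacent genes and inflate their counts. These cells received siRNAs, though, which degrade the cytoplasmic RNA. Every termination signal on both strands is still in the genome, and I have no reason to search for transcripts extended across a breakpoint.

I'll do the ordinary gene-level analysis. That means checking that replicates agree, confirming that each siRNA depleted its target, and testing each against the control using raw counts in a standard differential expression model. I'll report the neighbor's fold change and adjusted p-value separately for the two siRNAs, since agreement makes an off-target effect less likely.

If both hold up, I'll tell her that the data support a role for this RNA in keeping the neighbor's expression low in myoblasts. The experiment does not say whether that effect is direct.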